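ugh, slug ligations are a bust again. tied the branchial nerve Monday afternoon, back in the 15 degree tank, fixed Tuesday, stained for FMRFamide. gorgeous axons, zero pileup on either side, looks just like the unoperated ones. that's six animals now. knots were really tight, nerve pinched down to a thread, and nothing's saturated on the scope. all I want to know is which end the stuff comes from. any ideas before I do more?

My best bet is that one day at 15 degrees is too short. Assuming these are Aplysia, wait at least three days and look for fading, since a pileup may never appear. Axons cut off from their cell bodies slowly lose staining, probably as they degenerate. Your knots and staining sound fine.

That timing applies to the esophageal nerve and yours may differ, so before doing another six, tie two and fix one at four days and one at seven, keeping their usual temperature. Compare each side with the same stretch of an unoperated nerve, stained and imaged identically. Fading on the gill side points to central cell bodies, and fading on the ganglion side to peripheral ones. Partial fading could mean a mixed nerve or incomplete degeneration. If there's room, use two ties a couple of millimeters apart, so the middle segment shows what disconnected axons look like.

It's also worth rechecking your existing slides at high power, within 100 to 200 micrometers of the knot. Any accumulation may be just a few swollen axon tips.

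If a week gives you nothing, backfill the nerve toward the ganglion with about 5% Neurobiotin in a Vaseline well for one to two days in the cold, then label with fluorescent streptavidin alongside FMRFamide. Double labeled cell bodies show a central source directly, with no survival surgery, so go straight to this if animals are short. Stain the gill end for positive cell bodies too, since the answer could be both ends.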